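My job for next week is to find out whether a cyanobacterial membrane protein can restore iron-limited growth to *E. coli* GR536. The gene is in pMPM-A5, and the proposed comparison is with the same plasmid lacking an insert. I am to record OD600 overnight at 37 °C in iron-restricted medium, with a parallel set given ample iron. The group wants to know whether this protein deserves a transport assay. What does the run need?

First I need to decide whether the baseline is fair. GR536 carries ϕ80, and with empty pBAD30 it can lyse early in growth. An unrelated insert can lessen that lysis, so a useless gene may seem to help. With that backbone I would want an unrelated-insert control and the plasmid-free host as my references.

My backbone, though, is pMPM-A5. It does not markedly increase lysis in GR536 under iron restriction at 37 °C, which is exactly how I will use it. There is no marked vector penalty for an insert to relieve, so the proposed control stands. I have no reason to titre phage or remove the resistance cassettes.

That leaves the ordinary work.

1. I will transform one batch of GR536 with each plasmid and pick three colonies of each, so that no single odd clone decides the answer.

2. I will grow the precultures together, wash them in restricted medium and adjust them to the same starting density. Unequal iron carryover could otherwise pass for a gene effect.

3. Each clone will go into restricted and replete medium, with identical induction conditions for both plasmids. I will intersperse the strains across the plate and include blanks for each medium.

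4. I will shake the plate at 37 °C and take regular OD600 readings through to stationary phase.

5. After subtracting blanks, I will inspect the curves and compare their areas over a window fixed in advance, counting clones as replicates.

6. I will repeat the run on another day with fresh cultures.

The result I need is a repeatable advantage over empty vector that is specific to iron shortage. That would count as complementation and earn the protein a direct uptake assay. I am going ahead with empty pMPM-A5 as the negative control.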